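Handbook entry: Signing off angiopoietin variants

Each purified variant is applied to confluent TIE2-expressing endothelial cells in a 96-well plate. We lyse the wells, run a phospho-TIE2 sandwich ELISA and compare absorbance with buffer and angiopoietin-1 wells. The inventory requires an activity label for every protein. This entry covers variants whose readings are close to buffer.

Most people would first repeat the ELISA with more protein. However, lysis mixes the small junctional pool that a weak agonist activates with all other TIE2, so even high doses can read near baseline.

1. Grow confluent cells on coverslips, because the measurement needs cell-cell contacts.
2. Apply a dose series for one hour, starting around a few hundred ng/mL. Include buffer for baseline, angiopoietin-1 for activation and angiopoietin-2 for recruitment with little activation.
3. Fix and stain total TIE2, phospho-Tyr992 TIE2 and nuclei. Keep exposures identical and unsaturated so that intensities are comparable.
4. Trace several hundred random junctions per condition without seeing the phospho channel, to avoid favoring bright spots.
5. Divide phospho by total signal inside each trace after background subtraction. This step matters most, because it excludes receptor elsewhere and corrects for accumulation.
6. Label a variant active if it reproducibly exceeds buffer over three or more independent experiments. Reserve "inactive under these conditions" for negative imaging with working controls, since the ELISA alone cannot exclude weak activity.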